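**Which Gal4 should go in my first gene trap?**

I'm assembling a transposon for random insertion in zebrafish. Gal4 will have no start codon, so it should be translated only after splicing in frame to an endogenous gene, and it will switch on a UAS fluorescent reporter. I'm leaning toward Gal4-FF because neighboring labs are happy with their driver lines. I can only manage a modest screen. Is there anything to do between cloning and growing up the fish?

**Best answer**

Most people reach for Gal4-FF to avoid toxicity, but in your design that precaution can cost you the entire screen. Ordinary drivers give it its own start codon. Yours would make it at native levels with another protein stuck to it, which likely leaves the reporter too faint to spot. Meanwhile, the damage associated with excess Gal4-VP16 hasn't shown up as obvious defects in fusion traps.

Go with Gal4-VP16, and make any milder version earn its place:

1. Inject the constructs into sibling embryos, using about 25 pg of DNA plus 25 pg of transposase mRNA. Include DNA-only controls, which should stay dark.
2. Compare them at three days under the same illumination and exposure. You want some signal in almost every embryo given transposase, and strong or broad signal in roughly a quarter.
3. If the milder version looks weaker, drop it. Don't count on extra tanks to rescue it.
4. Grow up the brightest 20–30% from the construct that passes.

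This advice has only been established for one backbone, but three days will give you a check on yours.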